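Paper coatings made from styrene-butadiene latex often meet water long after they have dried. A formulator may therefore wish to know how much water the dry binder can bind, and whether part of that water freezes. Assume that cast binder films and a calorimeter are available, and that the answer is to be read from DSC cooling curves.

The usual approach, wetting in the pan and scanning promptly, allows little time for absorption. In surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions around 30 °C, it understates bound water and misses the freezing bound peak seen near −45 °C after soaking.

Whether styrene-butadiene behaves likewise needs checking. Immerse one piece for a week, freshly wet its twin to similar total water, and cool both identically to −60 °C. A weaker or missing cold peak in the twin shows that preparation affects the measurement. Adopt the week's immersion as standard, and always specify its length.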